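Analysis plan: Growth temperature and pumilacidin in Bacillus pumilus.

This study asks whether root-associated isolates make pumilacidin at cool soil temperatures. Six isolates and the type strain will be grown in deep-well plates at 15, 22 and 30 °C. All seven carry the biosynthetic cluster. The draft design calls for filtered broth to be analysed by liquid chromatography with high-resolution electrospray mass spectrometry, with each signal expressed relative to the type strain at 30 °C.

The reference and the sampled fraction will both change. The type strain can lack detectable pumilacidin despite its cluster, so the proposed ratios could have only noise as their denominator. Filtration also removes the cells, which hold most of the pumilacidin. A better spectrometer corrects neither problem.

1. A strain with chemically confirmed pumilacidin production will serve as the reference. It will be grown under its established conditions and extracted with every batch. The type strain will be an ordinary test strain.

2. A pilot will establish what each strain makes in LB, tryptic soy and glucose–glutamate medium between 8 and 72 hours. Existing evidence covers few strains, so production will not be assumed for any isolate. Growth will be recorded because cooler cultures develop more slowly.

3. Cultures will be centrifuged, and cell surfaces extracted with 50% acetonitrile containing 0.1% trifluoroacetic acid. That extract will provide the primary outcome. Supernatants will be analysed separately.

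4. Positive-ion data will be searched for homologues spaced by 14 Da, with singly charged ions around m/z 1050–1150. Bacillibactin, at 883.4 with adducts at 905.4 and 921.4, is likely in supernatants and will count as evidence of neither pumilacidin nor species identity.

5. Assignments will be checked against medium blanks, fragment spectra and adducts 22 and 38 Da above the protonated ion. Other features will remain unnamed.

6. A negative result will stand only if the producer control passes and protein fingerprinting confirms the strain. Absence across media, times and fractions will be reported as nondetection under the tested conditions, without excluding traces or asserting a cause.

7. Temperature effects will be estimated within each producing strain, using peak areas adjusted for biomass. Strains that are negative at every temperature will be listed separately, because their results do not show that cold suppresses production.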